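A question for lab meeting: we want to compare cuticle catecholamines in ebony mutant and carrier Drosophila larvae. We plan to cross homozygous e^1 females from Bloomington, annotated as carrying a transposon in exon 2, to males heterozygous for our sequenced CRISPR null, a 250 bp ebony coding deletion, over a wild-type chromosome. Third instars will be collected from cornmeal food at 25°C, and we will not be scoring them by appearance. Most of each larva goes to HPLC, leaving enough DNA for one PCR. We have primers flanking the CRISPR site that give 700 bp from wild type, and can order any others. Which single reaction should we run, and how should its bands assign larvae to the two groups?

Every larva gets e^1 from its mother, so the only thing that varies is the paternal chromosome. Half should receive the CRISPR deletion and be mutant, and half should receive wild type and be carriers. A reaction detecting the transposon would therefore tell me nothing. The existing primers seem the natural choice, since the deletion shortens their product from 700 bp to about 450 bp.

If that reaction ran cleanly and still put larvae in the wrong groups, I would suspect the maternal allele, because we have only an annotation for it. The transposon might sit between the primers or disrupt a binding site, leaving e^1 with no product. But mutants would then give 450 alone and carriers would still give 700 from their paternal chromosome. If e^1 amplifies normally, mutants give both bands and carriers give 700. The shorter band separates them either way, provided I don't insist on seeing two bands in a mutant.

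To fool that rule, e^1 would have to produce its own band near 450 bp. That needs an unrecorded deletion of about the right size in the same small interval, which seems a remote coincidence and no reason to characterise the whole allele.

Competition between templates should favour the shorter product, so I am unlikely to miss the deletion. A heteroduplex could add a slower band, but would not remove the diagnostic one. Poor DNA should give a blank lane, which cannot be mistaken for a carrier. A balancer carrying its own ebony allele would spoil the comparison, but the paternal homologue here is wild type.

I would run the existing flanking PCR and order nothing. Any larva with a 450 bp band is mutant, with or without 700 bp, while 700 bp alone means carrier and blanks are excluded. On the first gel I would include DNA from an e^1 mother and a heterozygous father, to confirm that only he gives the short band. I am very confident in this assignment.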